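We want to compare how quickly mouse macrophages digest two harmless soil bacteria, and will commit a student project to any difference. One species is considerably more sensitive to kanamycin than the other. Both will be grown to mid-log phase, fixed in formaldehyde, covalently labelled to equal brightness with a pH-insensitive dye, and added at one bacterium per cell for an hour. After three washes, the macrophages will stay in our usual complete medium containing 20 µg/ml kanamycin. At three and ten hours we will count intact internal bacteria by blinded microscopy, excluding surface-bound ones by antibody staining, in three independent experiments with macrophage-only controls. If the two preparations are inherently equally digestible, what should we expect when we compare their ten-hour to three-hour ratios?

Kanamycin can enter macrophages by pinocytosis and reach phagosomes over several hours, so with live bacteria the more sensitive species might be killed sooner and appear easier to digest. But kanamycin acts on ribosomes that are making protein, and both preparations will have been fixed in formaldehyde before they meet it. There is no translation left to disrupt, and the drug does not itself dismantle cell walls. The difference in sensitivity therefore has no route to our counts. Fixation also rules out one species multiplying inside the cells.

Uptake could well differ between the species, but each is compared with its own three-hour value. If we start with twice as many of one and the same fraction of each survives, the factor of two cancels. At one bacterium per cell, we are also unlikely to saturate digestion. Late entry should be small after three washes and two further hours before the first count, while antibody staining keeps bacteria on the surface out of the tally.

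Could we lose sight of one species sooner without its being digested? The dye is covalently attached, equally bright on both and insensitive to pH, so neither leakage nor phagosomal acidification should favour one. Macrophage-only controls show whether autofluorescent granules could be mistaken for bacteria, and blinding protects the judgement of what is intact. Formaldehyde cross-linking may slow digestion, but any such effect is already part of the preparations that we are supposing to be equally digestible.

The two ten-hour to three-hour ratios should be about the same, differing only by counting noise and variation among the three experiments. We can be quite sure that kanamycin will not create a difference between them, and the comparison can proceed as designed.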